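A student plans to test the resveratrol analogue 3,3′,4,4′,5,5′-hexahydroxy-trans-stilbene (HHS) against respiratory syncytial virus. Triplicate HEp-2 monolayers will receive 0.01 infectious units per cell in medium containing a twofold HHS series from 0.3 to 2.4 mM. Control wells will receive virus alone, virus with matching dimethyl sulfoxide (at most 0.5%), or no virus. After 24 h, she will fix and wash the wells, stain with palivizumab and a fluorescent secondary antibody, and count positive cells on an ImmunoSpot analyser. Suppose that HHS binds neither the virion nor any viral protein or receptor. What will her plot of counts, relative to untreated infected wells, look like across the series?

If HHS binds nothing on the virus or its receptors, it is tempting to expect a flat line at 100%. But a positive cell must also survive, make F protein and stay attached through washing, so we need to ask what these doses do to HEp-2 cells.

Both rings of HHS are pyrogallol groups, which oxidise readily in warm, neutral medium to give quinones and hydrogen peroxide. These deplete glutathione and damage proteins and DNA without needing any specific binding site. At a few micromolar, toxicity over 24 h would be debatable, and serum, pyruvate and the cells' own defences might contain it. Her series, however, runs from 300 to 2,400 µM. As a rough estimate, even the lowest dose could generate peroxide in the hundreds of micromolar, alongside a heavy quinone load. That should kill much of the monolayer or shut down its protein synthesis, and oxidation may damage the inoculum too. The DMSO, at 0.5% or less, should contribute little.

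Her controls would not reveal the cause, because none contains HHS. The vehicle wells will look normal, the uninfected wells will be blank, and the analyser will score a missing cell just as it scores a protected one.

I would expect counts far below the untreated value at 0.3 mM and at or near zero from there upwards, giving a plot that lies mostly along the floor, probably with browned medium and rounded or detached cells. This would look like potent antiviral activity but would mainly reflect cytotoxicity. She should check that millimolar was really intended, then run roughly 0.3 to 100 µM with a nuclear counterstain and parallel uninfected, HHS-treated wells. Cell counts or an ATP assay after washing would be best for viability, since HHS can reduce tetrazolium dyes directly. Only doses that leave the monolayer healthy can be interpreted.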